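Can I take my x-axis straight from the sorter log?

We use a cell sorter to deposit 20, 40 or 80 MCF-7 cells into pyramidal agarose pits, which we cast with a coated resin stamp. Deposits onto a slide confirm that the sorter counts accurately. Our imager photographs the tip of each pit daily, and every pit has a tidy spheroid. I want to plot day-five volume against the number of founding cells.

A sorter log records how many cells entered a pit, which is only an upper bound on how many founded its spheroid. Withdrawing a stamp can tear agarose, and the rough faces snag cells even though cells cannot adhere to the gel. Coating the stamp does not rule this out. Most snagged cells can stay put for days while the others form a tidy spheroid at the tip.

Choose a starting time and sort fluorescently labeled cells into several spare pits per dose and casting batch. Image each from rim to tip, and count the cells outside the aggregate. Your x-value is cells delivered minus cells outside. Check it by counting nuclei in a few aggregates before much division occurs.

Losses could be a tenth to a half, so the log could overstate the founders by as much as twofold. Evidence for that range is thin and may not carry over to your stamp, so do not use it as a correction. Report sorted and measured numbers separately, with standard deviation, pit count and time. If essentially no cells lie outside the aggregates, use the log.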